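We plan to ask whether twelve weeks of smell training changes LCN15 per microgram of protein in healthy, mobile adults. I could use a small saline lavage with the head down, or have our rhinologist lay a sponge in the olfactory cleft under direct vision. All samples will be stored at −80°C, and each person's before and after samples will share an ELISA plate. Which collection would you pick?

Plate drift often troubles longitudinal work, but running each pair together takes care of it.

The sponge's appeal rests on aiming, and aiming is only selective if the surface you reach belongs to the tissue you want. Where two tissues interleave, the more accessible one can supply most of the material and bury the other's signal.

Olfactory mucosa occurs in patches far back in a narrow slit. Saline can pool there, while a sponge probably soaks up largely respiratory mucus, although this explanation hasn't been tested. Your ratios would be low, and a training effect could be confused with a shift in the mixture.

Pick the lavage. Expect it to be more than tenfold lower in total protein, yet about tenfold higher in LCN15 per microgram, bearing in mind that the evidence is sparse. At both visits, have the person kneel with their forehead on the floor, give 1 mL of saline at 37°C into one nostril, and hold for a minute. Collect as they stand and freeze in liquid nitrogen. Don't substitute an upright or larger rinse. Verify enrichment against respiratory mucus from a nostril sponge, and if it is poor, look at posture first.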